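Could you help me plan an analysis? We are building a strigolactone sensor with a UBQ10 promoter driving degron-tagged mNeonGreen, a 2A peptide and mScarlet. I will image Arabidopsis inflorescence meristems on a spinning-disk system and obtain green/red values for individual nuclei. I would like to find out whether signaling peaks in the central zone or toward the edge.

Build a second construct now: UBQ10, mNeonGreen, the same linker and mScarlet, without the degron. Both proteins should go to the nucleus.

A shared transcript does not guarantee an even ratio. Degron-free VENUS-2A-TagBFP under pRPS5a has an unexplained low ratio at the center of this meristem. Whether your promoter and colors behave similarly is unknown, but such a dip would look like a strigolactone peak.

Confirm expression in the generation you will use, and give both lines identical imaging and processing. Measure green/red in one cell layer, register the meristems by their centers, and scale each image by its mean ratio. Compare the resulting maps alongside each other. Dividing one by the other is an unvalidated correction, because their biases may differ. Test, too, that hormone reduces the unscaled ratio in the sensor and leaves the control alone.

With a flat control, locate your peak directly from the sensor. With a central dip, regard a central peak as possibly inflated, and claim it only with support from an independent signaling readout.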